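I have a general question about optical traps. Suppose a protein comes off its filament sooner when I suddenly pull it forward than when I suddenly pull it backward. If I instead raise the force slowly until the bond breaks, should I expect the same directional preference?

You can't predict that from the sudden pulls alone. Asymmetry survives slow ramps in the nucleotide-free yeast dynein motor domain. However, a non-cross-linked mouse dynein stalk fusion releases faster forward after jumps and shows no detectable preference during ramps. For your protein, treat that discrepancy as a risk to test. Apply both protocols to one preparation, convert both datasets to unbinding rates, and compare each direction at forces with ample events in each. If they agree, use jumps in that range. If they conflict, report both and call the asymmetry protocol dependent.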